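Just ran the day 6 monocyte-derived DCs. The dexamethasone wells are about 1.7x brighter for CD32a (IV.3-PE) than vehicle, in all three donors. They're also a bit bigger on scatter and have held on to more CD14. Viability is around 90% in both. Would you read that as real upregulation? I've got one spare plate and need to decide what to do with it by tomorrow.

The increase is probably real, but I wouldn't call it specific upregulation yet. Larger cells retaining CD14 are typical of dexamethasone holding back DC differentiation, so you may be measuring a more macrophage-like cell.

Check your existing files first:

- Compare CD32a within matched CD14 gates. If the gap closes, differentiation state is the likeliest explanation.
- Compare singlets at matched scatter. A 30% larger diameter alone would give 1.7 times the surface area.
- Subtract each condition's own unstained or FMO median, if you have it, since autofluorescence may have risen too.

If the spare plate holds untreated DCs, use it for a late pulse. Give vehicle, 100 nM dexamethasone, dexamethasone plus 1 µM mifepristone, or mifepristone alone, and read at 24 and 48 hours. Stain for CD32a, CD14, CD1a and CD209, with an FMO per condition. A rise that mifepristone blocks, with size and phenotype unchanged, supports glucocorticoid regulation in established DCs. No rise favours a differentiation effect.

If you're seeding fresh monocytes, compare dexamethasone from day 0 with addition on day 5. If the plate is already treated, use it for the fuller stain.

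Either way, freeze pellets for FCGR2A and FCGR2B qPCR. Inhibitory CD32b may also have risen, which would change the functional meaning and could add to your signal, since saturating IV.3 can bind it too. How much is uncertain, so if you can get aglycosylated anti-CD32b clone 2B6, stain with and without a pre-block (10 µg/mL, 15 minutes on ice, left in). If it lowers the signal, use the blocked values.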